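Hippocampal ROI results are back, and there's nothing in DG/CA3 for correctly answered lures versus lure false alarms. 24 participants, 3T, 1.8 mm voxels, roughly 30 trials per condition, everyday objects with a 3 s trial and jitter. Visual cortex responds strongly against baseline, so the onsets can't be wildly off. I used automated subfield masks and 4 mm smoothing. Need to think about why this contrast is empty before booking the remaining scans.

My best bet is that this is a small effect measured with too little sensitivity, and the 4 mm smoothing isn't helping, because it mixes DG/CA3 with neighbouring subfields. The visual response only shows that timing is roughly right. It says little about hippocampal signal or whether your trial labels are correct. First rerun on unsmoothed data, averaging within each participant's mask in native space.

The contrast itself is the next suspect. Correct rejections and false alarms both involve a similar object, and DG/CA3 may respond to the change whatever the person answers. Plot repeats, both lure outcomes and novel foils separately, with foils versus repeats as the positive control. If that works and both lure types sit near the foils, the region is sensitive to lures but isn't tracking the decision. If it fails even in the whole hippocampus, you need to check data quality and the model.

Also check what counts as correct. A "new" response to a lure can mean noticing the change or never retrieving the original, which could dilute the contrast. If you offered "similar", compare "similar" with "old" responses to lures and model "new" separately. Old/new data can't separate the two routes, so consider adding "similar" in a later study.

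For data quality, overlay each mask on the mean functional image, looking for distortion and dropout, and check temporal SNR, motion and surviving voxel counts. DG/CA3 is only a few voxels across, so a small misregistration matters. Masks derived from a T1 alone also have uncertain internal boundaries, so use a high resolution T2 if available. Verify a few event files against the behavioural logs and count usable trials per person, since an average of 30 could hide people with ten false alarms. Reaction time and lure similarity belong in the model too, as both probably differ between outcomes.

The booking depends on the control and the confidence interval. With 24 people, you have 80% power only for about dz = 0.6, and 0.4 would need around 52. If the control works and the interval still includes a worthwhile effect, finish the planned sample, provided it is large enough, and disclose this interim look. If the control fails, hold the bookings until you know why. Your fallbacks are lures versus repeats and study to test pattern similarity, both labelled exploratory.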